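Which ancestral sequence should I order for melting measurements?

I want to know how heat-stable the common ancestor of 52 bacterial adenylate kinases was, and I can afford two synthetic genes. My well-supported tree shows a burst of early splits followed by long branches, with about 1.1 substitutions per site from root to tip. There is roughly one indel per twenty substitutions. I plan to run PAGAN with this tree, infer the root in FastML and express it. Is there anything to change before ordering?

Your melting temperature could belong to a protein padded with residues the ancestor never had. When an aligner splits homologous residues into separate columns, the surplus columns probably become ancestral residues. This underalignment appears more harmful than merging unrelated positions.

Your good tree will not protect you. In deep, gappy, star-like families, giving PAGAN or Clustal Omega the correct guide tree can worsen the root while improving most other nodes. The reason is unknown.

1. Align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover roots better than phylogeny-aware programs.
2. Align again with PRANK, supplying your tree, because PRANK does benefit.
3. Run marginal reconstruction with likelihood-based indel inference on both untrimmed alignments, using your trusted tree.
4. Mark disagreements as uncertain, and question any root much longer than its counterpart or the modern kinases.

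Order the MAFFT root as your main candidate and the PRANK root to see whether your stability conclusion survives. This advice rests on limited simulations, so check close choices by simulating on your own tree.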